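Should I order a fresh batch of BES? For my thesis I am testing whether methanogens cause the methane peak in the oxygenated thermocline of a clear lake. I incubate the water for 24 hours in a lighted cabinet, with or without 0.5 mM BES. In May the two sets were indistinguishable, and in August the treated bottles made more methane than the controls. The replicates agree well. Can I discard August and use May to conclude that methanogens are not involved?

Keep both months. Perfectly good BES can increase methane production in oxygenated water under light, sometimes by more than tenfold, and it can do so with no detectable methanogen activity. Your August result may well be real.

It also changes how you should read May. Control minus BES equals the methanogenesis you blocked minus the extra production you provoked. A zero could mean that methanogens were idle, or that the two effects offset each other. Confirming that your stock inhibits a methanogen culture would not distinguish these cases. Nor can August supply a correction for May, because the stimulation is too variable.

Repeat the incubation, collecting DNA and RNA at the outset and at 24 hours, particularly from the controls. Look for mcrA and methanogen 16S rRNA in both. Finding none, with good detection limits, would justify calling methanogens minor contributors. Finding expression alongside lower production under BES would support a role without measuring it.

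Use two-sided tests on the slopes. Until you have molecular data, write that BES had no detectable net effect in May and increased net production in August.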